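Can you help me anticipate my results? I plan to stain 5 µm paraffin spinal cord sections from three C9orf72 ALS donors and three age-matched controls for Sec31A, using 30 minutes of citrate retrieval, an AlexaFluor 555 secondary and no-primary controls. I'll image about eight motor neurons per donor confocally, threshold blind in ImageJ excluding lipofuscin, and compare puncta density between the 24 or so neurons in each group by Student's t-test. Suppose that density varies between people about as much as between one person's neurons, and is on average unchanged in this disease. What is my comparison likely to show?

Your test has roughly a 40% chance of giving p < 0.05 even though the disease has no effect, with the apparent change equally likely to go in either direction. A nonsignificant result is still somewhat more likely, but the false-positive rate is about eight times what you intend.

The reason is that neurons from one donor share that person's baseline. With equal variation between and within donors, the correlation among a donor's neurons is about 0.5. Sampling eight per person inflates the variance of the group mean by about 1 + (7 × 0.5), or 4.5 times, relative to independent sampling. Your 24 neurons therefore carry the information of only about five independent observations. The t-test counts all 24 and underestimates the standard error by a little over twofold, so a chance difference between two trios of people can look convincing. Blinding, lipofuscin exclusion and no-primary controls improve the measurements but don't alter this.

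Average the neurons within each donor and compare three values against three, or use a mixed model with donor as a random effect and small-sample degrees of freedom. Plot the neurons grouped by donor. That analysis should be nonsignificant about 95% of the time under your assumptions, although its wide confidence interval won't exclude a moderate disease effect. For more precision, add donors, because imaging more neurons from the same six will help very little.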